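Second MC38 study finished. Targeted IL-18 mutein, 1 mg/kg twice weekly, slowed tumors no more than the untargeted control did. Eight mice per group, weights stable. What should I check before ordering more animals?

First compare both arms with vehicle. If both worked, 1 mg/kg may be high enough to hide the targeting advantage, so try 0.03, 0.1 and 0.3 mg/kg.

If neither worked, or you had no vehicle arm, test the dosed lot on mouse cells. Confirm target binding, a targeting advantage in IFN-γ release with low-dose IL-12, and activity in the presence of mouse IL-18BP. Then check any banked serum for exposure and anti-drug antibodies, and tumors for the target and IL-18 receptor, which must share a cell for cis delivery.

Look at individual growth curves too, since eight mice can miss a modest difference. Before another efficacy study, I'd run three or four mice per dose, measuring drug levels and tumor versus spleen activation at 24 and 72 hours.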